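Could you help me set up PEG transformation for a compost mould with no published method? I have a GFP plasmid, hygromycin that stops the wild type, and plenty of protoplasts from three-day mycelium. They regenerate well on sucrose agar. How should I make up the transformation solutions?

Those solutions need an osmotic stabiliser, and anything so concentrated can interfere with a process while appearing harmless alone. Strong phosphate buffer, for instance, can leave bacteria growing normally yet sharply increase their inhibition by organic acids.

Your sucrose plates similarly say nothing about sucrose together with PEG and DNA. Copying them might cost you nearly every transformant.

In Ilyonectria, the better regeneration sugar can almost fail in transformation, while 200 g/L mannitol works. The reason is unknown, so screen your mould. Prepare mannitol, sorbitol and sucrose buffers in 50 mM Tris, pH 8.0, with 50 mM CaCl₂, warming to dissolve the mannitol. Test each with 20%, 40% and 60% PEG4000 made in the same buffer, in triplicate on one plating medium, and keep whichever gives most transformants.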